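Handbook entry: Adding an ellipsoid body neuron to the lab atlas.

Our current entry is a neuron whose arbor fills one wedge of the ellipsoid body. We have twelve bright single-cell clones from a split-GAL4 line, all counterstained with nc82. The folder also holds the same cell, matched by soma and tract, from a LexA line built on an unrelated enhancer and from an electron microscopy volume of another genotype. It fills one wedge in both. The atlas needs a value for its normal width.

1. Check where the shape was seen. A driver line can apparently truncate the neurons it labels, so a partial arbor known from only one line needs confirmation, however bright or frequent it is. Here the LexA line and the reconstruction already show the same wedge, so the width does not depend on the split-GAL4 line.
2. Measure as usual. Divide each arbor's angular span by 360 degrees to get the fraction of the ring covered.
3. Enter the mean and spread as normal, listing all three sources. No correction or further crosses are needed.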